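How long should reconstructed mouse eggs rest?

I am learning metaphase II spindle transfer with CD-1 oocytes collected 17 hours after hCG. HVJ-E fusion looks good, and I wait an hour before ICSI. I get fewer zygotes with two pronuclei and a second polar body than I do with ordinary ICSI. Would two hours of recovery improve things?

Waiting longer could make it worse. Even HVJ-E transfer can trigger activation, leaving eggs to enter anaphase before you supply sperm.

Reverse the order. Inject the intact recipient, immediately give it 5–10 minutes in low cytochalasin B (2.5 µM), swap spindles, fuse promptly, and rinse well. Handle only as many eggs as you can finish without pausing. This can bring normal fertilization close to ordinary ICSI.

Experience across labs is mixed, and younger eggs may gain less. Check with about 80 eggs per order, matching age within sessions and including ICSI-only controls.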